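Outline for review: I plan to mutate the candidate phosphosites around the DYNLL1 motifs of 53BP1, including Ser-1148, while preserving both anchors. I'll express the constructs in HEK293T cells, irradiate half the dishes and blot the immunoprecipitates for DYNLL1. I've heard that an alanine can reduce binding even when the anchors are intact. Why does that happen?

Ser-1148 lies five residues upstream of the first anchor, which is predicted to put it at the end of the roughly eight-residue strand that DYNLL1 holds. Alanine there modestly reduces binding, probably because it alters the binding site itself. It also adds to the loss from mutating Thr-1171 in the second anchor. Binding needs no phosphate and changes little with irradiation, but a contribution from basal phosphorylation remains possible.

Your irradiation comparison won't settle that, since basal phosphate could be present in both sets of dishes. Map both full footprints and test their candidate sites individually and in combination, beside the parent and an anchor-disabled control. Add phosphatase and mock arms, and verify complete dephosphorylation. A mutant deficit that persists against the treated parent points to the residue. A parent that falls to an unaffected mutant's level probably points to phosphate.

For the multi-site construct, start by keeping each anchor, five or more upstream residues and a small downstream margin. Go ahead with it once you have confirmed normal binding.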